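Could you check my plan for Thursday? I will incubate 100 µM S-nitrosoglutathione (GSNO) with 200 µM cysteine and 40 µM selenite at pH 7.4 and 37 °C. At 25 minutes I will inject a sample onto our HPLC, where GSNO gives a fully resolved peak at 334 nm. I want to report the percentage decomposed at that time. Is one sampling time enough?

Yes, it is. A late reading misleads when you measure the absorbance of the whole mixture, because cysteine with about 10 µM or more selenite forms secondary products that also absorb at 334 nm. Your column separates GSNO from those products, so they do not inflate its peak.

Inject a starting sample at the same dilution, and include a control without selenite. Convert peak areas to concentrations with GSNO standards. Keep your 40 µM dose, and report 100 × (1 − final concentration/starting concentration) as the percentage decomposed at 25 minutes.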